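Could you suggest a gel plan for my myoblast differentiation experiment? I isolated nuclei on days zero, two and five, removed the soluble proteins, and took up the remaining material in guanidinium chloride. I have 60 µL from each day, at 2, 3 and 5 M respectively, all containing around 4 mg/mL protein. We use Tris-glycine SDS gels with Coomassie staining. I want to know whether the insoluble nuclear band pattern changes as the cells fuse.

Most people would start with ethanol precipitation, expecting guanidinium to precipitate the SDS and ruin the lanes. A deposit will form, but you can get useful separation without that extra handling.

1. Make all three samples 3 M so they run alike. Add 12 µL of 8 M guanidinium chloride to day zero, leave day two alone, and add 40 µL of water to day five.
2. Take equal protein amounts, correcting for dilution. Add a quarter volume of 5× Laemmli buffer, boil, and load immediately.
3. Start at 80 V. Watch for both precipitate in the wells and dye within the stacking gel, since rinsing sooner could remove protein.
4. Disconnect the power, rinse out the wells, and renew the gel compartment's running buffer to clear the blockage and excess salt.
5. Finish the run and stain.

This approach has had little testing, so include a familiar protein mixture with and without guanidinium, spaced well apart. If lanes remain warped after you recheck the salt and load less, use ethanol precipitation.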